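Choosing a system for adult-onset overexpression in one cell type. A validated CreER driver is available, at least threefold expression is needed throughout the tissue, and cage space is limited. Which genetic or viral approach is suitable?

Cross your CreER driver to a Rosa26 CAG-lox-stop-lox knock-in of the gene. This gives consistent, permanent expression with only two alleles, and homozygous knock-in mice bred to hemizygous CreER mates yield half experimental pups and half controls. Import one if possible, since making it takes about a year.

Start with tamoxifen at 75 mg/kg daily for five days, dosing controls too. Measure coverage and protein three weeks later, because threefold depends on endogenous abundance and may require two knock-in copies. Check untreated mice for leak.

There are two alternatives:

1. Cre-dependent AAV is faster and needs fewer cages, if the coding sequence is under about 3 kb and a capsid covers your tissue evenly.
2. A Cre-dependent tetracycline system offers reversibility, but three alleles need more cages. An untested combination can express strongly, modestly or not at all, so measure protein before expanding. With neuronal CreER drivers, try ROSA-LNL-tTA first, since ztTA may fail outright despite its stronger promoter.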